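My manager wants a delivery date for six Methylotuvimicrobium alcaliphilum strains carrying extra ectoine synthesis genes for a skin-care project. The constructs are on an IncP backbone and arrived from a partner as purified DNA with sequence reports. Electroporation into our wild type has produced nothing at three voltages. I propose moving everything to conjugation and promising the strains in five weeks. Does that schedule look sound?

Hold off on the date, because two separate obstacles could change it.

First, ask which E. coli host your partner used. A correct base sequence does not establish methylation, and this species may yield nothing when the host lacks Dcm, with or without Dam. If the source is deficient or untraceable, remake all six plasmids in Dam⁺ Dcm⁺ TOP10. Those few days could spare you four to five weeks of conjugation.

Next, electroporate the new DNA with a no-DNA control and a known replicating vector from TOP10. Include one original sample, since the methylation advice has had little independent testing. Score colonies / (micrograms of DNA × fraction plated), and tune the pulse only after settling the DNA source.

Second, the wild type's native plasmid may hinder IncP vectors however they arrive, so five weeks of mating could also disappoint. Locate a cured recipient now as a fallback. Curing can raise conjugation yields around a hundredfold, while any electroporation gain needs checking. Commit to a date once the pilot gives PCR-confirmed transformants.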